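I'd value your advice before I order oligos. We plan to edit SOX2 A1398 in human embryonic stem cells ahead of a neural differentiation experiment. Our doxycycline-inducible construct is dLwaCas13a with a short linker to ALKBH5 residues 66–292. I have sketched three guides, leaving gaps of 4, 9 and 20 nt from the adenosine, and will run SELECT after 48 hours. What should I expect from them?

A rise in abundance-normalised SELECT product reflects lost methylation, and your three guides may well give none. At this site, your editor works with guides covering the adenosine where guides beside it fail, even though ALKBH5 prefers single-stranded RNA. Even a 3-nt gap can fail, although evidence for so sharp a cutoff is thin. The best position within a spacer isn't established, so order two covering guides. Make one a 28-mer complementary to −14 through +13, counting A1398 as 0, and keep whichever lowers methylation more.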